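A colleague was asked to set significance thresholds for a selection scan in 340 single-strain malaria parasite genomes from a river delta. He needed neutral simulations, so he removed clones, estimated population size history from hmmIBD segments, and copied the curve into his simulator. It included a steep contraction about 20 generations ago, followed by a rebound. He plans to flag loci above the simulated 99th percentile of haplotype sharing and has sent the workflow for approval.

The thresholds should wait until the contraction has been examined. A false bottleneck changes neutral haplotype sharing and can therefore change which loci are flagged. An IBDNe dip at this position can stem partly from immediate relatives, through segments under 1.5 generations old, however accurate the caller is.

First, he should retain hmmIBD with a minimum near 2 cM. Switching to 4 cM looks like an easy cleanup, but the relatives' long segments would remain, and the older history his simulator needs would become less certain or biased low.

Second, he should generate genomes under a history with no contraction, matching the delta's sample size, marker density and recombination rate, and record their genealogies. These identify the true segments younger than 1.5 generations. He should discard those segments and any calls overlapping them within the same pair. Four IBDNe fits, using true and called segments with and without removal, will separate the contribution of relatives from calling error. Removal generally takes away much of the dip. However, results elsewhere are mixed, and the supporting simulations are few and ignore genotyping error and life-cycle inbreeding, so he needs to see whether it holds for him.

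Third, since the real segments cannot be filtered by age, he should calculate each pair's summed segment length divided by the map length. He can then prune at several levels extending through 0.25 to 0.5, where siblings often fall, and refit. This substitute has not been validated, and heavy pruning can exaggerate recent size, so it needs calibrating on his simulated genomes.

Finally, he should build the neutral model from the broad trend and repeat the scan with the contraction included as a sensitivity analysis, marking loci whose significance depends on that choice. The bottleneck could be real, but without independent evidence the report should call it a possible artifact and claim no rebound.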